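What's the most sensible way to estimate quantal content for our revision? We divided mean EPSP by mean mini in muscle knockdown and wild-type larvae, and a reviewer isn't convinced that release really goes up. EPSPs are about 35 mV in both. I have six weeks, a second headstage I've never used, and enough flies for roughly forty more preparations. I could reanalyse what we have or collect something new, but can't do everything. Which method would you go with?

I'd use two-electrode voltage clamp, dividing mean EPSC by mean miniature EPSC, and add a driver control. At 35 mV, EPSPs sum nonlinearly, and clamping removes both that problem and differences in input resistance. But muscle Gal4 alone can shrink minis and raise release, especially near 30°C. Your stock may differ, so cross the driver to a neutral hairpin now, rear all three genotypes together, and judge the knockdown against that control.

Spend a week and about eight preparations learning, then collect 10 or 11 larvae per genotype, interleaved, in your original saline. Hold muscle 6 at -70 mV, using a current electrode of about 10 to 15 megohms, and reject cells with over 5 mV of escape. A grounded shield between electrodes reduces ringing. Check that knockdown minis clear the noise.

If the clamp isn't working after two weeks, switch to failure analysis in low calcium, taking quantal content as ln(trials/failures), which is independent of mini size. Martin's correction alone probably won't persuade the reviewer, since it scales equal EPSPs almost equally.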